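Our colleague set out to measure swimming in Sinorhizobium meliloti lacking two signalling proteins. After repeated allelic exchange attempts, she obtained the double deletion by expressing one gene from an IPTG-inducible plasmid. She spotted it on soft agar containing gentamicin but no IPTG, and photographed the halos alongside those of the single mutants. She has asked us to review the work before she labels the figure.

These halos cannot yet be labelled null, since leaky expression, gentamicin and plasmid burden could each alter them. Difficult construction does not establish that the plasmid remains necessary. She should grow the strain unselected for several days, isolate gentamicin-sensitive colonies and verify plasmid loss. Next, she should sequence the parental, uncured and cured genomes, testing any unexpected mutation by adding back the gene and by deleting it separately. Then she can repeat the plates, with growth measurements, using plasmid-free strains without gentamicin or IPTG. Depletion remains the fallback if healthy, unsuppressed clones prove unobtainable.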